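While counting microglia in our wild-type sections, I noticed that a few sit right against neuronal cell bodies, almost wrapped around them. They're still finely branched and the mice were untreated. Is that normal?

Yes, that's normal. These are usually called satellite or perineuronal microglia, and they are a well-recognized minority in healthy brain, including cortex and hippocampus. The cell body sits directly against a neuron and its processes often curve around it, which can look like engulfment. Fine branching in an untreated animal is just what you'd expect of them.

Include them in your counts using the same rule as for any other microglial cell, such as one DAPI nucleus within an IBA1-positive cell body. The main practical risk is missing them, because the two nuclei can merge in a maximum projection or during automated segmentation. Step through the z-stack when in doubt. The microglial nucleus is smaller and more densely stained, whereas the neuronal one is larger, rounder and paler. Satellite oligodendrocytes occupy the same position, so check that the IBA1 signal really surrounds the small nucleus.

If you are comparing against a mutant or treated group, you could tally satellites as a percentage of all microglia while you count. Define them beforehand as having direct contact between cell bodies, ideally with NeuN as a counterstain, since processes touch neurons routinely. Match regions and cortical layers, because tightly packed neurons produce more contacts by chance.

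I'd only look further if you saw thickened, retracted processes, several microglia crowding one neuron, or a shrunken, condensed neuronal nucleus. Nothing you describe suggests that, so carry on counting without any extra controls.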